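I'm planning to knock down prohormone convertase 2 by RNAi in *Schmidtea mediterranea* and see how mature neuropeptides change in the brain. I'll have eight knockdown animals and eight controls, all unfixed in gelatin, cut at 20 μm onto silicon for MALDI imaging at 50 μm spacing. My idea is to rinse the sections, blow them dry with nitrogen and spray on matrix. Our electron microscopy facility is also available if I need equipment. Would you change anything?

Blowing sections dry with nitrogen is the usual practice, but it cracks rinsed, unfixed planarian tissue, and so does a desiccator. Whether cracks distort a 50 μm image is an open question, but you want intact ganglia to compare. Ask the facility for its supercritical CO₂ dryer. This minimizes cracking, though the support is how the sections look, with no counts behind it.

Give your sections 10 s in ice-cold 150 mM ammonium acetate, followed at once by 30 s in 100% isopropanol. Put them under 10 ml of 100% isopropanol in the chamber. Add bone-dry liquid CO₂ slowly for 90 s and at the regular rate for another 30 s, and purge with it for 4 min. Stay above 1200 psi and 31 °C for 4 min, ease down to 550 psi, vent fully and spray your matrix.

Peptide losses along the way are unknown, so a faint signal alone won't demonstrate failed processing. Dry knockdown and control sections together in each supercritical run, and judge changes against those controls.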